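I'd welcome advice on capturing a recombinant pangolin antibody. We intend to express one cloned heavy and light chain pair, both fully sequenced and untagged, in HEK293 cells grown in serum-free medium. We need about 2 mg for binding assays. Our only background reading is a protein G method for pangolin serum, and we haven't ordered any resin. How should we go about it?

Bovine IgG contamination is the usual fear, but your serum-free medium removes its source.

What concerns me is that your only guidance describes a pooled population, and you are making one member of it. Whatever suits a pool overall may suit an individual component better, worse or not at all. Pangolin serum may contain several subclasses, so copying its method could make you overlook protein A, or trust protein G without grounds.

Black flying fox IgG1 shows the risk: the recombinant antibody purifies on either resin, although flying fox serum prefers G, possibly because of its other subclasses. That doesn't tell us what a pangolin Fc will bind, so let your construct decide.

Identify its subclass, align the Fc with human IgG1, and compare the residues that contact each protein at the CH2–CH3 junction. A largely conserved footprint justifies a trial. If both look good, begin with protein A, which typically elutes at pH 3.0 rather than 2.7. Run a small portion below column capacity and follow the heavy chain through load, flow-through and eluate, since free light chain can mislead. Order protein G if much intact antibody passes through.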